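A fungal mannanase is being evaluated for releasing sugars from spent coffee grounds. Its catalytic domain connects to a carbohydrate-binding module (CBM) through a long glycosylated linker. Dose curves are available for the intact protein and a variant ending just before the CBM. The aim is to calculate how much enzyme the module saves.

Let F, L and C be equal-yield molar doses of intact enzyme, domain plus linker, and bare domain. Deleting the module measures L/F, which factors as (C/F) × (L/C). The first factor is the net benefit of module and linker. The second is the leftover linker's effect, so any handicap multiplies the apparent saving, possibly severalfold.

Separating them requires titrating the bare domain too. End it a few residues past its last helix, since tighter cuts may destabilize it. Evidence for the handicap is mixed, so check L/C. If it clearly exceeds one, report both factors, C/F first.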